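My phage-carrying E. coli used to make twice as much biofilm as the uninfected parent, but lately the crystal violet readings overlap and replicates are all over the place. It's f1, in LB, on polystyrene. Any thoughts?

I'd first suspect that the cultures have changed, especially if you've been subculturing them. Restart both from early frozen stocks and run them beside your current cultures on one plate. If the twofold difference returns only with the old stocks, it's the strains, and if both pairs are noisy, it's probably the assay.

- The infected line may have become mixed, since passage can leave cells that make less phage or have lost f1 or F, which itself promotes biofilm. Unmarked phage can disappear entirely, even with good growth and selection for F. Spot filtered supernatants from about ten colonies on an F+ lawn, and check for F by marker or PCR. Start each experiment from verified stock. If you must passage, adding about 1% fresh uninfected parent cells to both lines at each transfer may sustain f1 through new infections, but keep checking by spot test.
- The parent may have picked up f1, which spreads easily. Spot its supernatant too, replace it if positive, and use filter tips and separate media.
- Washing or evaporation may be swamping the difference. Fill the outer wells with water, rinse gently and identically, stain with 0.1% crystal violet for 15 minutes, and dissolve in 30% acetic acid.
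- A new LB lot or plate type can change attachment, particularly a switch between untreated and tissue culture treated polystyrene. Compare old and new if the timing fits.

For the rerun, use three independent cultures per strain with six wells each, starting at an OD600 of 0.05. Read the OD again before washing, so poorer growth isn't mistaken for poorer attachment.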